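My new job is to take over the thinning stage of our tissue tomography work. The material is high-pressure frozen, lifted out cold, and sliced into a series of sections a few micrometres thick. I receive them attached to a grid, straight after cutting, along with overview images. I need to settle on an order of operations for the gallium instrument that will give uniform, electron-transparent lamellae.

I should ask where the beam enters at each stage. During thinning it enters the leading face, which needs continuous platinum because gaps produce curtains. A rough face coats unevenly, so it needs polishing. During polishing, though, the beam enters the top, and cutting has left that bare. Its irregularities would probably become grooves that the coating then follows. Turning down the current would not be enough.

So my first move is to cover the tops with organometallic platinum for roughly 20 seconds, with the grid square to the injector. Next I turn the grid square to the ion beam and polish through this cap, using a cleaning cross-section at 30 kV and 1 nA. Any grooves should send me back to inspect the cap. Once the faces are smooth, I coat them for roughly 60 seconds at the 10° milling angle and thin at decreasing currents to 150–200 nm.

The evidence is qualitative, and success varies between labs. I will try a spare section first and look by cryo-TEM for a gapless platinum edge with few streaks behind it.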